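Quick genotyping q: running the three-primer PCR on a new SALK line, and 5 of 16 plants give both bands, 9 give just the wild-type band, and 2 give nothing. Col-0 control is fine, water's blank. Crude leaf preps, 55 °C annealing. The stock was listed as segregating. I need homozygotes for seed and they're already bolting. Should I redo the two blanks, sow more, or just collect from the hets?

Redo the two blanks today, and bag and keep the hets regardless. With the insertion band working in five plants, homozygotes should give that band alone, so the blanks are either failed preps or homozygotes whose single band was too weak to see.

- Re-extract from young leaves and run both neat and 1:10 DNA, since crude preps carry inhibitors.
- Run LP + RP and LBb1.3 + RP separately, with a het and Col-0 as controls. An insertion band alone means homozygous, while two empty lanes point to the prep.
- Include the nine apparent wild types, because three-primer competition can hide hets.

If no homozygote turns up, sow about 24 seeds from one het, expecting six. If those yield none either, check het siliques for aborted seeds or gaps.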